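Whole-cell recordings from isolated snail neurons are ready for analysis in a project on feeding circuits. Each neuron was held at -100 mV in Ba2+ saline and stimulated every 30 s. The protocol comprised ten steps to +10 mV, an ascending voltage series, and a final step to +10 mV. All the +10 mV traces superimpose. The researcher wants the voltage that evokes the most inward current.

Any response depends on the present voltage and, potentially, on earlier pulses. Holding voltage fixed isolates the second influence. Where Ba2+ responses diminish despite long rests, as in Trichoplax CaV2 and some snail neurons, curves become distorted, and a 50 ms prepulse to -200 mV before each step is worth applying.

Here, identical steps gave identical currents before and after the series, so pulse history contributes nothing measurable and no prepulse is needed. Graph the existing leak-corrected peaks against test potential and report where the inward current is greatest.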